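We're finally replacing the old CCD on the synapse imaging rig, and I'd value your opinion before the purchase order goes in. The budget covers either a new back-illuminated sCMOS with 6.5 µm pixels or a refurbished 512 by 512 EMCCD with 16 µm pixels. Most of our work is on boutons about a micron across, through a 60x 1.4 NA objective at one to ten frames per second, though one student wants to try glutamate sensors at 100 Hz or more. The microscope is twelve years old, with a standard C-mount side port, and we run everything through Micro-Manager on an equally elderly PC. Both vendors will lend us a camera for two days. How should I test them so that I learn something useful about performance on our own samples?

I'd expect the sCMOS to win. It gives 108 nm pixels against the EMCCD's undersampled 267 nm, though the EMCCD may lead on very dim, fast signals.

Ideally, borrow both together and alternate them on the same fields with identical illumination and exposure. Use a dim fixed sample, then live boutons, comparing stimulus response divided by baseline noise over equal physical areas. Reduce the light stepwise to see which fails first. Try 2 by 2 sCMOS binning and an EM gain near 300, and include the student's sensor at 100 Hz, cropping as needed.

Run your longest acquisition through Micro-Manager, checking dropped frames and stimulus timing. Also take dark frames and check for vignetting at that old port.

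Confirm drivers and interface cards before the loan, and budget for a new PC.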